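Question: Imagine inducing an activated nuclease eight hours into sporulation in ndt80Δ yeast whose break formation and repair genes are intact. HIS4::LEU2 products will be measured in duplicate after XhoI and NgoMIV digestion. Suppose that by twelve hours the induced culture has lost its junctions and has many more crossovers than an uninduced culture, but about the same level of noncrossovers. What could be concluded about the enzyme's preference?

Model answer: The comparison uses endpoints from a system that is still taking in new substrate. Equal totals in such a system need not have equal origins. A treatment can generate a product by one route while depriving another route of its input, leaving no visible change.

Although ndt80Δ cells cannot leave prophase, they continue to form double-strand breaks, and the uninduced culture steadily turns these into noncrossovers. In the induced culture, the nuclease probably cuts young intermediates as well as stored junctions. Any noncrossovers it makes may simply stand in for those it displaced. The result would show that induction promotes junction resolution and yields crossovers, but it would not show a preference. An unbiased nuclease can give the same pattern.

To measure preference, the enzyme must act on normally formed junctions after new breaks and background product formation have ended. Repeat the experiment with REC104-FRB in an anchor-away background. Once Zip1 staining shows full synapsis in 80–85% of cells, add 1 µg/mL rapamycin to remove this break-forming protein from the nucleus. Wait about an hour, having verified that junctions and products then plateau. Sample, induce with 4 µM β-estradiol, and calculate (final crossovers − crossovers at induction) / (final noncrossovers − noncrossovers at induction). Claim crossover bias only if this is well above one.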